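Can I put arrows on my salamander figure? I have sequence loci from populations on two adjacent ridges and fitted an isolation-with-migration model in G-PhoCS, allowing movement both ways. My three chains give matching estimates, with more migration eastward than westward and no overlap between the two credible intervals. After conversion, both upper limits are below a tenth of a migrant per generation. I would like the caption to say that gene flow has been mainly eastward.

The usual practice is to read direction straight from the posterior, which can mislead when either rate exceeds roughly one effective migrant per generation. There, repeat runs can disagree on both amount and direction, probably because the populations are close to being a single interbreeding pool.

Your upper limits are more than tenfold below that level, and your chains agree. Although the boundary is approximate, you are nowhere near it, so draw the arrows.

Label each with its estimate and credible interval, using Nm(west to east) = M(west to east) × θ(east) / 4. Here M is the mutation-scaled migration rate and θ is the mutation-scaled size of the population receiving the migrants. The westward arrow takes the westward rate and the western θ. Put the values from all three chains in a supplementary table.

Your caption can say that, under the fitted model, gene flow between the ridges has been low and mainly eastward. Nothing you describe calls for withholding the direction or adding a special simulation exercise.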